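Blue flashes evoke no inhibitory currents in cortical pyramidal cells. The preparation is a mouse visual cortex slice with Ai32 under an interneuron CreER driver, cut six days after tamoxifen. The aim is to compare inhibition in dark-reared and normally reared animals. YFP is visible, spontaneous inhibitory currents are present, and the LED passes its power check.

**Likely cause:** The interneurons may have too little opsin to fire. Fluorescence can appear well before photocurrent is adequate, and checking the lamp cannot reveal this.

**Remedy:** Repeat at least three weeks after tamoxifen, dosing earlier if recording age is fixed. That interval is borrowed from a single spinal line, so establish it for cortex. Clamp fluorescent cells at −70 mV, apply a 500 ms light step, and graph peak current against time since dosing. Give both rearing groups the same delay, or unequal expression could pass for altered inhibition.

**Before resuming:** Let labelled cells sit at rest and measure spike success and jitter at 0.1, 2 and 10 Hz with your experimental illumination. Long expression does not guarantee fast following. Some constitutively expressing spinal populations falter at 2 Hz, while others in different conditions manage 10 Hz, for reasons still untested.

Begin with ten 5 ms flashes at 0.1 Hz, and go faster only where spiking is dependable. Do not score the existing blank traces as absent inhibition.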